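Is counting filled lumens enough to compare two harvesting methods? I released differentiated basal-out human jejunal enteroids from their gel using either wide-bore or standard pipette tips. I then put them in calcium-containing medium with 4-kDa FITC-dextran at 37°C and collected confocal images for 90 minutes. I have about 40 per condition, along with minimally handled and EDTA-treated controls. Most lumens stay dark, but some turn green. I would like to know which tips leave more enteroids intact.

Dextran of that size reaches a closed lumen mainly by diffusing through opened junctions or tears. A sealed epithelium keeps it out, while a damaged one lets the lumen approach the brightness of the bath. So yes, your count is appropriate.

That reading can fail when the cells transport the probe. Differentiated basal-out enteroids can pump Lucifer yellow into their lumens, probably through apical BCRP, making healthy ones bright. That calls for preloading, measuring retention and confirming release with EDTA. Results on this differ among labs, so anyone using that dye should check their own untreated cultures. You used 4-kDa dextran, which BCRP does not pump, so go ahead with exclusion scoring.

1. Confirm polarity in a sister sample with actin or ZO-1 staining. Record small, round, thin-walled enteroids separately, because they may lack a mature barrier whichever tip you use.
2. Choose an optical section through the middle of each lumen. Draw one region well inside it and another in the adjacent bath.
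3. Subtract background and divide luminal intensity by bath intensity. Use the same settings and time points throughout, and avoid saturated images.
4. Inspect the controls. Minimally handled enteroids should mostly stay dark. Those given EDTA in excess of the medium's divalent cations should fill, with ratios rising toward one.
5. Choose a cutoff that separates those controls, and apply it unchanged to both tip groups.
6. Report the fraction still below the cutoff at 90 minutes. Repeat with independent harvests, and treat each harvest as a replicate.

The tips that consistently leave more dark lumens are the gentler choice. Describe those enteroids as excluding 4-kDa dextran, since a probe this large can miss small defects.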